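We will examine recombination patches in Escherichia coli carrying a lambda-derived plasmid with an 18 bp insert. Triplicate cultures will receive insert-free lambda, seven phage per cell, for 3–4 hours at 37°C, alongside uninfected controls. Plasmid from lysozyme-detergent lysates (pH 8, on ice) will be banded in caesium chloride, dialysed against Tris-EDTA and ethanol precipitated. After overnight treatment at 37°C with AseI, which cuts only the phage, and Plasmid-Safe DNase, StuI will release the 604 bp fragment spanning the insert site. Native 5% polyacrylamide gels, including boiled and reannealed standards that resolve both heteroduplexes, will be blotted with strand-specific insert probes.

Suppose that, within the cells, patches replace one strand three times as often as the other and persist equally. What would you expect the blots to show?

The straightforward expectation is two heteroduplex bands in roughly a 3:1 ratio, migrating with the standards and more slowly than the abundant parental fragment. A phage patch removes the insert from the strand it replaces, so the stronger band should be detected by the probe that binds the insert on the opposite, unreplaced strand. Uninfected controls should lack both bands.

Annealing of phage and plasmid strands during isolation could undo this, because it would create both heteroduplexes about equally and pull the ratio towards 1:1. That requires the duplexes to melt first, however, and a 604 bp stretch needs strong alkali or temperatures far above 37°C. Lysis is cold and at pH 8, while caesium chloride banding, dialysis, ordinary precipitation and digestion all preserve base pairing. AseI and Plasmid-Safe also remove phage DNA before StuI releases the fragment. Only the separate standards are boiled.

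The original expectation therefore holds. After calibrating the probes against the standards, you should see about three times as much of one heteroduplex as the other.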